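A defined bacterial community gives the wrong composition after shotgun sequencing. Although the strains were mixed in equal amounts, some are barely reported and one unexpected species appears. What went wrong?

Most likely you have two separate problems: extraction bias suppressing some strains, and misclassification creating the extra species. Start by mapping the reads against your members' genomes together, plus a reference for the unexpected one.

If the missing strains reappear, classification was responsible, especially if the newcomer is a close relative of one. Marker-based profilers such as MetaPhlAn can report a strain under a different species from its best whole-genome match. To confirm, profile simulated reads from each member separately with the same database and settings. Quantify against your own genomes from now on.

If they stay low and are mostly Gram-positive, suspect incomplete lysis and try longer beating with 0.1 mm beads. Also consider what "equal" meant. Equal optical density isn't equal cell number, CFU counts miss dead cells, and equal DNA mass gives fewer copies of larger genomes. Mix by direct cell counts and compare genome coverage instead of read counts. If the community grew after mixing, the skew may be real competition.

If the unexpected species has reads across its whole genome, its DNA really is there. Check your extraction blank, neighbouring libraries and each stock, since a contaminant may have replaced a missing member.

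Next time, sequence the cell mixture alongside a blank and a pool of separately extracted DNAs at equal genome copies. Skew only in the cells points to lysis or counting, while skew in both suggests library bias. If that tracks GC content, switch to a PCR-free preparation.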